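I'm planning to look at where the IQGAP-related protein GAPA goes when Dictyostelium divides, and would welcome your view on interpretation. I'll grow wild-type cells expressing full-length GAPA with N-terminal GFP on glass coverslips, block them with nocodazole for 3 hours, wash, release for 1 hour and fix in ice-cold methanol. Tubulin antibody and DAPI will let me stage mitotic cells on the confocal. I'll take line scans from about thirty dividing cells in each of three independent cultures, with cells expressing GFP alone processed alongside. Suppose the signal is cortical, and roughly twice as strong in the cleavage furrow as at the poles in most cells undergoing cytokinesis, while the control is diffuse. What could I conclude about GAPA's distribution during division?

The signal begins as a GFP fusion, so the tag could in principle impair GAPA's folding or partner binding. A misfolded or cleaved fusion, however, would usually give aggregates or diffuse fluorescence. Reproducible cortical targeting with a furrow preference implies that the targeting interactions survive, and a tag is unlikely to invent that pattern. Rescue of a gapA-null strain would matter for claims about function.

The protein next passes through nocodazole treatment and fixation. Cells with proper spindles and furrows have substantially recovered from the block. Methanol can extract soluble protein and sharpen the contrast between cortex and cytoplasm, but the measurement compares two parts of the same cell's cortex. Extraction would have to remove about half the polar signal selectively to create the result, which is possible but less likely than real enrichment.

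Finally, the light is collected in a line scan, where two unresolved cortical layers could double the intensity. This applies only when the neck narrows towards the optical resolution. Through most of cytokinesis, the Dictyostelium furrow is broad and micrometres across, so its sides are separable in a central confocal section.

The supported conclusion is that GAPA, as reported by the GFP fusion, is cortical during division and enriched roughly twofold in the cleavage furrow relative to the poles in fixed cells. This fits a role in cytokinesis, although location alone does not establish one.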